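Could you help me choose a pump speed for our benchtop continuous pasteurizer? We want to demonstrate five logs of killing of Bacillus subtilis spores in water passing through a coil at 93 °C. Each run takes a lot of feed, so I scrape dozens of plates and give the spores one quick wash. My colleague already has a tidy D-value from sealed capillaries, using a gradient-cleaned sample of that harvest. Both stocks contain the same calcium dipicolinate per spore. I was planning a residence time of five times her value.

Get a survival curve for your actual feed before setting the pump. Spores given one wash tend to die more slowly in hot water than gradient-cleaned ones, and growth on plates widens the gap. Calcium dipicolinate, like core water and germination rate, can stay constant while purification lowers resistance. Five times her value could therefore leave you short of five logs.

Start by writing down each stock's history, including growth format, washes, sonication, gradient and preheating. Inspect both under the microscope for debris, clumps, vegetative cells and germinated spores. Then pellet samples at an OD600 of 50 and estimate supernatant protein at 280 nm. Crude stocks run around 0.3–0.8 mg/mL and gradient-cleaned ones below 0.01. This documents purity but cannot predict a kill time.

Next, divide at least two independent harvests into once-washed and purified portions. Keep spore counts, cold storage and preheating equal so that only cleanup differs. This check matters because the evidence rests on a few strains, mostly in dense suspensions, and preheating may explain some of the effect.

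Heat the portions in capillaries at 93 °C, in your feed water and at your feed concentration. Count survivors over time and plot log10(N/N0), the log of the surviving fraction. Read off where each curve reaches −5. Only a line that is straight all the way permits D = −1/slope and time = 5 × D.

Base the hold on the slowest feed preparation, with a margin for batch variation. Choose a flow at which even the fastest-moving liquid gets that hold after it has reached temperature.

Finally, run once-washed feed through the coil, confirming temperature at the coolest point of the holding section. Use enough spores and plate enough outflow to detect a five-log drop. If you ever alter the washing, measure again.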